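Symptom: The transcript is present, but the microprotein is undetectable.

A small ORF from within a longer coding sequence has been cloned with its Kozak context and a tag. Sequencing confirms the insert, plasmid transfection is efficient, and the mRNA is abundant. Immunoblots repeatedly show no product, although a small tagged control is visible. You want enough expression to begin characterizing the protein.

Most people first try more DNA or a proteasome inhibitor. Neither corrects a start codon that ribosomes are skipping, which can happen once native upstream sequence is removed.

Restore everything from the transcript's 5′ end, even if that adds AUGs, because the net effect can still be positive. Also make a copy with those AUGs mutated, which may give the best yield. Expression from that copy shows that reinitiation is not required.

Compare protein and mRNA from both against the original, in cells, with your intended delivery method. Do not choose by cell-free output: the benefit seen after DNA transfection can weaken with mRNA and flip in extracts.

If a band appears, confirm that mutating its start abolishes it. To diagnose skipping, look for an opposite change in a tagged, out-of-frame downstream product, using identical 3′ sequences. To test sequence specificity, use an unrelated AUG-free leader matched in length and GC content, then a 5′ deletion series.

This fix rests on little evidence and will not suit every ORF. If all versions stay blank, investigate turnover.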